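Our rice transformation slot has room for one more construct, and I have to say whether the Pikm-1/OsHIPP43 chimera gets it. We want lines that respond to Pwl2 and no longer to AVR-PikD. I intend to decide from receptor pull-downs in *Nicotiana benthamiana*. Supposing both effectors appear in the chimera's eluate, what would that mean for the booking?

Cancelling over that band could cost me a working receptor. AVR-PikD co-precipitates with this chimera despite giving no activation and no detectable binding to the isolated replacement domain. It doesn't need an integrated domain to associate with Pikm-1 at all.

I'll put domain-deleted Pikm-1 on the very first blot for comparison, and let cell death with Pikp-2 decide the booking. If Pwl2 kills the patch while AVR-PikD and no-effector patches stay green, and AVR-PikD still activates the wild type, I'll send the chimera for transformation and test resistance in the resulting plants.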